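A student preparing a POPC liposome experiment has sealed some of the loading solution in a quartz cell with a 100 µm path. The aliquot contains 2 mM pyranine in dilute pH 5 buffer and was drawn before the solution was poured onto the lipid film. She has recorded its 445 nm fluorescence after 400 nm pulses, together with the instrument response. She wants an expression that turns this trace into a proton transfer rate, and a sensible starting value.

Let N be the excited protonated population, to which the blue intensity I is proportional. Molecules leave it by proton transfer at rate k and by ordinary decay at rate 1/τ. Before much recombination occurs, dN/dt = −(k + 1/τ)N. Integration gives I(t) ∝ exp[−(k + 1/τ)t], so k is the initial decay rate minus 1/τ. With τ ≈ 5.5 ns, that subtraction is about 0.18 ns⁻¹.

The starting value depends on the dye's surroundings. Inside small POPC vesicles, pyranine faces concentrated inner-leaflet lipid, and its effective rate can fall by about half, probably through membrane interaction. This aliquot was drawn before any contact with lipid, so that cause is absent. It is an ordinary aqueous solution, and the bulk value of about 9 ns⁻¹ is the right start.

She should convolve the exponential with the instrument response and fit the early decay with k floating. Returning protons later replenish N, so she should examine the tail separately as I(t)exp(t/τ). The fitted rate needs no allowance for encapsulation.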